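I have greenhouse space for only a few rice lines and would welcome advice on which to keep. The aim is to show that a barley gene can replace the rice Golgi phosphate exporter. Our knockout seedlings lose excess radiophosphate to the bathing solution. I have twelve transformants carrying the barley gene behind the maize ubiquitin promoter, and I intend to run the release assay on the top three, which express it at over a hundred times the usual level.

Give that space to at least two lines driven by the rice gene's own promoter, with transcripts near the normal level. Compare their fractional release, medium counts divided by medium plus tissue counts, with wild type and knockout. A return to wild-type values demonstrates replacement.

Your top three could lose as much tracer as the knockout even with a working barley protein, probably because a little surplus transporter reaches the cell surface. Restored growth and mainly Golgi localization would not exclude this. Treat strong expression as its own gain-of-function experiment, in wild-type rice against empty vector.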